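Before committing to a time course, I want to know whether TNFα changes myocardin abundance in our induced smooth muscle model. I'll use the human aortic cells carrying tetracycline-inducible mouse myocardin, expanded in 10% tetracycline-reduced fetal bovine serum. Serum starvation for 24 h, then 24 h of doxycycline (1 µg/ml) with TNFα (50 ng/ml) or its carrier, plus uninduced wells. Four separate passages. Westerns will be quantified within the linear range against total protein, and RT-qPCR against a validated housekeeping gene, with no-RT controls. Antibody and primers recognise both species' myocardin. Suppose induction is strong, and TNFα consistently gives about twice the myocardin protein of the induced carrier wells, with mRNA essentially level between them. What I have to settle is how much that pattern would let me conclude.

Both assays pool mouse and human myocardin, which suits a question about total abundance, and strong induction over the uninduced wells means the signal should be mostly transgene. Could TNFα simply be driving the inducible promoter harder? A sustained effect would raise the mRNA too, and that is level. Twofold across four passages, measured in the linear range, is credible.

I could conclude that TNFα roughly doubles myocardin protein in this model at 24 h without a matching transcript increase at that time. That suggests increased translation or slower degradation, though one endpoint cannot separate these or exclude an earlier mRNA pulse. It is enough to justify the time course.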